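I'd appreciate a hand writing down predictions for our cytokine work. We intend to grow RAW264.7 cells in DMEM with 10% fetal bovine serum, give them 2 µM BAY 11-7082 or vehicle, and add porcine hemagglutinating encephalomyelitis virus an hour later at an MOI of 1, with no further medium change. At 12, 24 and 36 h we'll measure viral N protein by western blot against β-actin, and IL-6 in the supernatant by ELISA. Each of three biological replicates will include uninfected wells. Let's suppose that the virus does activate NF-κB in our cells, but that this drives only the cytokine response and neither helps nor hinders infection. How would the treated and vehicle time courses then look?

BAY 11-7082 reduces IκBα phosphorylation and hence NF-κB-driven transcription, including that of IL-6. On your supposition, it should therefore blunt the cytokine response while leaving replication alone.

Since the drug stays on for over 36 hours, I did consider whether it could lower both readouts by injuring the cells. That would require substantial loss of cells or protein synthesis, which is mainly a concern at roughly 5–10 µM and above. RAW264.7 cells in 10% serum generally tolerate 2 µM, and normalizing N to β-actin absorbs small differences in cell number. Toxicity is unlikely to shape these curves, although so modest a dose will probably inhibit NF-κB only partly.

I would predict that N protein rises along essentially the same course in both groups, with matching N-to-actin ratios at 12, 24 and 36 hours and no N in uninfected wells. IL-6 should accumulate in infected vehicle wells and be lower with the drug, most clearly at 24 and 36 hours, while probably remaining above the low uninfected baseline.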